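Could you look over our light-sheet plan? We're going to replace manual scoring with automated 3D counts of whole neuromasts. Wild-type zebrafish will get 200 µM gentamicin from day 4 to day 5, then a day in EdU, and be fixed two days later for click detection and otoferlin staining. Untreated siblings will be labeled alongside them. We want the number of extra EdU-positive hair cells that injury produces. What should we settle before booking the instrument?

Your EdU arrives only after a full day of gentamicin. Hands-on experience with that regimen says to expect some or all of the extra labeling to be missed, even while the neuromasts refill. Imaging the whole volume does not change which cells took up the label, so settle the schedule first.

Use your first session to compare two windows, each with treated and untreated siblings. In one, supply 500 µM EdU from day 4 to day 5, alongside the drug, and fix on day 7. In the other, supply it from day 5 to day 6 and fix on day 8. Both then have 48 hours in plain medium after labeling. Allow roughly ten larvae per group per fixation, including a set at washout so that total counts can show regrowth.

The earlier window does detect an increase, though whether it outperforms the later one is unsettled. Keep the window that gives an excess over controls, or cover both if each does. Should neither, check cell killing, regrowth and the click reaction. If you can book only enough time for one schedule, put EdU in with the gentamicin and attribute the counts to precursors labeled during exposure.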